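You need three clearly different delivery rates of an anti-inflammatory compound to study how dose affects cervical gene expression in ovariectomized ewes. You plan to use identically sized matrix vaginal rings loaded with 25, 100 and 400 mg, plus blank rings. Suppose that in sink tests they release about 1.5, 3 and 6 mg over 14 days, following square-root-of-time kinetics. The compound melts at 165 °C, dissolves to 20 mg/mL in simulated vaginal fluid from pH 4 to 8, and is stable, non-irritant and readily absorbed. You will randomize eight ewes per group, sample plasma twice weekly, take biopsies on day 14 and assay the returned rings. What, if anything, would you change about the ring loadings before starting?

The loadings rise fourfold at each step while release only doubles. That is what I expect from a matrix containing dispersed solid drug, where cumulative release scales with the square root of loading. The design therefore offers delivery in a ratio of one to two to four, averaging about 0.11, 0.21 and 0.43 mg a day.

Will that spacing survive in a ewe? A sink test assumes that the surroundings remove drug as quickly as the ring supplies it. With a poorly soluble compound, the small volume of vaginal fluid can approach saturation, and different loadings then deliver nearly the same dose. Here the highest ring releases about 1.6 mg on its first day and about 0.2 mg daily by the end. At 20 mg/mL, even that first day's output dissolves in 0.08 mL, and ready absorption keeps clearing it. Ovariectomized ewes will be relatively dry, but the margin looks ample, so the matrix should remain in control.

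The near-neutral vaginal pH of sheep falls within the range over which solubility holds. Depletion is no concern, because the rings lose only about 6%, 3% and 1.5% of their contents. A soluble solid could open connected pores at high loading, but the top ring would then have outrun the square-root pattern, and it does not. The high melting point argues against liquid drug migrating at body temperature, and neither degradation nor irritation is likely given the stated properties.

Release will decline over the fortnight, but by the same proportion in each group, so the ratios should hold at biopsy. Individual plasma levels may overlap between adjacent doses, yet twofold steps with eight ewes each should separate the group means. Widening the range substantially would take much more drug and could change the release mechanism.

I would keep 25, 100 and 400 mg, with the blanks, and start. My one precaution is to judge exposure mainly from the planned plasma samples, since a 1.5% loss could disappear within the error of a returned-ring assay. I am fairly confident of three distinct delivery rates, although how strongly cervical genes respond remains open.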